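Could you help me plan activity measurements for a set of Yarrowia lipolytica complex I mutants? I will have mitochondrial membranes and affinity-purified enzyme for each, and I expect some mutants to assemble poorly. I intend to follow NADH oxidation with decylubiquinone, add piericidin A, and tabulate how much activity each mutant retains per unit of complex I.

Replace NADH with deamino-NADH (dNADH) throughout, including for the purified samples. Yarrowia's alternative dehydrogenase NDH2 can survive purification in widely varying amounts, and it makes inactive mutants appear active and piericidin-resistant. It uses dNADH poorly, whereas complex I uses it well, so the switch largely removes that rate.

Assay purified enzyme at 0.5 µg/mL and 32 °C in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone. Add 200 µM dNADH, with and without 1 µM piericidin A. Follow the 340 minus 380 nm absorbance difference, using ε = 4.81 mM⁻¹ cm⁻¹. A small background remains, so judge each mutant against inhibited wild type.

For membranes, do not divide near-background rates by complex I content. In a poorly assembled mutant, that turns background into apparent activity. Measure content by dNADH-driven reduction of APAD+, which reports on the flavin site.

Build your table from dNADH rates with and without inhibitor, leave near-background values unnormalized, and give content its own column.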